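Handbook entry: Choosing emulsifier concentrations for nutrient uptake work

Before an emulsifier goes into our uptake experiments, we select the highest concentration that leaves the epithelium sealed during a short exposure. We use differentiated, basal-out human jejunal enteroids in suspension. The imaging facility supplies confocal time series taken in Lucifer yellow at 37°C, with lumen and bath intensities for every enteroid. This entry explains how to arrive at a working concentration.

Base the choice on how well loaded lumens keep their dye. These enteroids can pump Lucifer yellow inward, probably through apical BCRP, so picking the dose with the darkest lumens could select the most damaging one.

1. Verify orientation by actin or ZO-1 staining, since it determines where pumped dye goes. Tally small, round, thin-walled enteroids separately, since their barrier may be immature.
2. Run a loading time course for each line. Support for accumulation is narrow and laboratories disagree, so we must see it ourselves. Exclusion scoring may suit a line that stays dark and fills only after EDTA.
3. Load with 100 µM dye at 37°C for 30 minutes, or until your pilot's plateau. Do this before dosing, because failure to load could mean either a leak or weak transport.
4. Record a baseline, add emulsifier or vehicle, and image about 40 enteroids per dose over 90 minutes. Keep bath dye constant for the ratio, and keep calcium present because junctions need it.
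5. Compute R = lumen intensity/adjacent bath intensity, then retention = R(t)/R(0). Using the end of loading as the baseline allows for unequal starting brightness.
6. Add more EDTA than the medium has divalent cations, and reimage at 30 minutes. A sharp drop toward R = 1 confirms that junctions were holding the dye.
7. Set a threshold separating untreated from EDTA values, as there is no universal cutoff. Pass enteroids that load, retain and release.
8. Retest the candidate dose with bath dye washed out, following background-subtracted luminal signal relative to its starting value. Ongoing pumping can otherwise hide a modest leak.
9. Load a parallel sample with the BCRP inhibitor Ko143 to test the mechanism, since emulsifiers may also alter transport.

Carry forward the highest concentration whose pass fraction and washout curve remain comparable to vehicle.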